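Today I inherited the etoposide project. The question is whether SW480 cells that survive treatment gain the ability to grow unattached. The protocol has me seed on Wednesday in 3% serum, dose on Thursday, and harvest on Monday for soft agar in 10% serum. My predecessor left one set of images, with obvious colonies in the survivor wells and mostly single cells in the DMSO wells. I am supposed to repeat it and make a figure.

A quick figure would say that etoposide confers anchorage independence, when these cells may have had it all along. Five days in 3% serum can leave competent cells almost unable to form colonies, even once they are back in 10%. That is only described qualitatively for one line, so I need to see whether ours behaves that way.

The essential addition is a DMSO flask kept in 10% serum from Wednesday. I will treat a second 10% flask with etoposide and keep the original 3% pair. On Monday, all four get the same harvest into full serum, with the large survivors retained. I will plate triplicates of 5,000 viable cells in 0.35% agarose over a 1% base and count after two weeks.

My figure will show colonies divided by viable cells plated, along with etoposide minus DMSO for each preculture. If the 10% DMSO cells grow and viable 3% DMSO cells do not, the assay works and the baseline was suppressed. Survivors that beat only that baseline may just have kept or recovered their ability. I will claim a broader gain if etoposide raises efficiency in both sera.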